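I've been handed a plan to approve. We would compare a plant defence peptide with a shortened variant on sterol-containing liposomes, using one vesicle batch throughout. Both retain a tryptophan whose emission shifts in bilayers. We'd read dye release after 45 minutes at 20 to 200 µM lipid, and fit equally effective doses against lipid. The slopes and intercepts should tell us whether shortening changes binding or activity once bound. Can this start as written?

Batch variation would ordinarily head my list, but both peptides will see the same vesicles. What bothers me is asking a single endpoint to separate two stages of a process. If that endpoint accumulates irreversibly through several intermediate events, the parameter assigned to the first stage may carry some of the others. The residuals wouldn't necessarily warn me.

Here shortening might alter insertion or passage across the bilayer, and the fit could report that as altered affinity. I know that for a cationic peptide on anionic vesicles, leakage can put the partition coefficient up to about eightfold above the tryptophan value. That is one system, with no proven explanation, so for these peptides I merely suspect overestimated binding. Nor can I assume that the errors would cancel. We might call the deleted segment a membrane anchor when it is nothing of the kind.

I'll approve the leakage runs as a source of apparent coefficients, and require spectra for the binding claim. Each peptide needs its own buffer reference of known concentration, fitted with a log-normal band near 355 nm. Dye-free samples will match the assay's buffer, temperature and 45 minutes. After exciting at 280 nm and subtracting blanks, we'll fit a free band of fixed position and width plus an adjustable bound band. The free amplitude relative to the reference gives unbound peptide, and subtraction gives the rest. Since the coefficient can change non-monotonically with peptide and lipid, we'll span both ranges and compare the variants condition by condition.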